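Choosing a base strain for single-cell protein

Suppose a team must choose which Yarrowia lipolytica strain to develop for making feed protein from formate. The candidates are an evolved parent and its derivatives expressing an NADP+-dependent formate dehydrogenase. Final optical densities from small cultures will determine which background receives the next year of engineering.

Rank the candidates both with and without 10 mg/L of the antioxidant butylated hydroxytoluene, keeping solvent equal. An unprotected ranking can select the wrong background. In one lineage at low density, the enzyme is no help alone but approximately doubles final density under protection, which leaves the parent unchanged. Reports conflict on whether added NADPH increases or decreases reactive oxygen species, so assay these in each candidate and subsequent combination. Where derivatives excel only when protected, build on that background, adding overexpression of SOD3 or GSR1.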